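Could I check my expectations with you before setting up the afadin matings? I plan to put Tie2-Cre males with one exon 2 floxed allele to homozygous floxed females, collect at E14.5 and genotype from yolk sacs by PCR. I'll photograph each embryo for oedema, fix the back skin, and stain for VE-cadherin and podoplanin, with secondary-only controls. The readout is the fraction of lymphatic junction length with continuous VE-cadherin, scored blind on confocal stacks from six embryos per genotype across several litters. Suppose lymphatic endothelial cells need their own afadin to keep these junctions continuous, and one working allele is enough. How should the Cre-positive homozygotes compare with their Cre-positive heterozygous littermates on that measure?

The cross gives Cre-positive homozygotes and heterozygotes at about a quarter each, so the comparison is matched for Cre and litter. Transmitting Tie2-Cre through the male largely avoids its troublesome female germline activity.

One risk is that lymphatic cells escape deletion or retain afadin protein. Hiding the phenotype would require this in much of the network. However, Tie2-Cre acts in the venous endothelium that supplies most lymphatic cells, days before collection, leaving time for protein turnover and dilution. Some dermal cells may escape, which would reduce the difference without erasing it.

Deletion also occurs in blood endothelium and blood cells, so early death or secondary oedema could interfere. Survival to E14.5 is likely, and genotype ratios and heartbeats at dissection will reveal substantial losses. Oedema could add to the junctional damage, which limits a claim of cell autonomy but would not reverse the predicted direction.

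Under the stated supposition, Cre-positive homozygotes should have a lower fraction of junction length with continuous VE-cadherin, showing gaps or punctate staining in podoplanin-positive vessels, probably with oedema. Heterozygotes should retain mostly continuous junctions, since normal button junctions develop later. The size of the reduction cannot be predicted from the premise.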